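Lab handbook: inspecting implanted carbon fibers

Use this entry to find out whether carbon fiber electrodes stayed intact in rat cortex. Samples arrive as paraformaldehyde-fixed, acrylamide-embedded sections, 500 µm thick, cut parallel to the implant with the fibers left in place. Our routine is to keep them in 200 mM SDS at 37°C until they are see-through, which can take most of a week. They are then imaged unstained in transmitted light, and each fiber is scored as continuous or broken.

The contrast in these images comes from carbon absorbing light. Long SDS treatment is a concern when antibodies must bind afterward, because their labeling is usually best after one to two days and shallower by three, probably owing to damaged epitopes. Carbon's visibility depends on no epitope, and SDS does not dissolve it. Transparency is exactly what this measurement needs, so follow the usual routine.

1. Photograph each section on arrival. This records the visible fiber ends and helps identify later handling damage.
2. Immerse it in the SDS buffer at 37°C with gentle rocking. Movement keeps fresh detergent at the surface, while vigorous shaking could dislodge fibers.
3. Inspect it daily over a printed grid, and stop when the lines look sharp through the implant region. Remaining haze could hide a narrow break.
4. Wash for a day in PBS with 0.2% Triton X-100. Residual SDS can precipitate and cloud the sample.
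5. Equilibrate in index-matching medium and mount with a spacer. Matching reduces scatter, and the spacer keeps the coverslip from crushing the fibers.
6. Collect a focal series through the entire thickness. A fiber leaving one focal plane can otherwise look severed.
7. Follow each fiber from end to end, and score a break only if the gap persists through neighboring planes. Mark fibers that exit a cut face as unscorable, since the blade may have severed them.
8. Record clearing time and any swelling. Changes in tissue size can shift fibers, so these records help when interpreting doubtful gaps.

If a later project adds antibodies to examine the glial scar, give those sections their own schedule. Laboratories have had differing outcomes with prolonged SDS, so compare staining depth and brightness in spare tissue cleared for one, two and three days before committing implanted samples.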